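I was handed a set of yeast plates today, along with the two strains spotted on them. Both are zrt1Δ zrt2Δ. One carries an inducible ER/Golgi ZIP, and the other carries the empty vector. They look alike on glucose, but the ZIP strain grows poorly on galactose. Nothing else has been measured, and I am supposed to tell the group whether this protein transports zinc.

For now I will record this as unresolved. My instinct says that zinc-poor cells should welcome extra cytosolic zinc, leaving expression toxicity or a drained secretory pathway to blame. But zinc released by an organellar ZIP can apparently be too much even for this host.

The plate that matters most therefore contains TPEN, which gets inside cells, whereas EDTA acts mostly outside. I will spot both strains on galactose with and without 20 µM TPEN and lower the dose if the vector strain struggles. I need the ZIP strain itself to improve, because a smaller gap could just mean that I hurt the control. Taking zinc away should not relieve a general expression burden, so true rescue points to cytosolic excess.

If I have spare plates, I will also try 3 mM ZnCl₂, since lower doses may show nothing. Worsening would back up a rescue, but alone it could be two unrelated stresses, and it would not prove that the protein reached the cell surface. Improvement would suggest organelle depletion. If neither treatment does anything, the question stays open.

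Next I will compare both zinc pools with the vector in induced cultures. A ZRT1 promoter-luciferase reporter should dim as cytosolic zinc rises. Alkaline phosphatase activity, my proxy for secretory zinc, should also drop. I will follow p-nitrophenyl phosphate hydrolysis at 405 nm with equal lysate protein, remembering that finding depletion does not show that it limits growth.

With TPEN rescue alone, I will write "consistent with zinc transport into the cytosol." Zinc sensitivity and decreases in both assays would let me be firmer. The precedent is only one transporter with indirect readouts, and TPEN binds other metals, so I should add a zinc add-back plate and a transport-dead mutant. None of these growth tests will tell me where the protein sits.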